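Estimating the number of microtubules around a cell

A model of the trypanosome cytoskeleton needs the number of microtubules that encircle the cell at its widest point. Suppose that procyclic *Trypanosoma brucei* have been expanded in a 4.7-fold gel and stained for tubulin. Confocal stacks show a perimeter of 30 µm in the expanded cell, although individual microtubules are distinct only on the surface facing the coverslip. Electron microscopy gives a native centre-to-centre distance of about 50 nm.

The count is N = perimeter/period, with both lengths measured in the expanded specimen. The largest avoidable error comes from calculating the period instead of measuring it.

Multiplying 50 nm by 4.7 gives 235 nm and a count of about 128. In such gels, however, the corset period is close to 300 nm, which gives 100. The corset spacing appears to expand sixfold even though cell length and the nearly circular axonemes follow the gel. Composition probably governs how far each structure swells, so none can calibrate another. Dividing the perimeter by 4.7 and then by 50 nm makes the same overestimate of nearly 30%.

Obtain the period as follows.

1. Select about ten patches lying flat near the coverslip. Use a pinhole of about 0.4 Airy units, pixels of 50–100 nm and z-steps of 100 nm.
2. Average only those slices that contain the microtubule layer.
3. Take the two-dimensional Fourier transform and inspect the direction across the microtubules, from 0.8 to 2 times the predicted period, here about 190–470 nm.
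4. Convert the edges of each patch's strongest band to periods by taking the reciprocal of frequency.
5. Reconstruct one image from that band and another from all remaining frequencies. The stripes should appear in the first and be largely missing from the second.
6. Centre any automated search on the measured mean, allowing for the spread among patches. About 240–380 nm is a reasonable start for this preparation.
7. Divide each perimeter by the measured period. State the apparent local factor, period/50 nm, together with the gel factor.

The count is approximate because it assumes similar spacing all around the cell, and tight bundles such as the microtubule quartet are unresolved. The evidence for 300 nm is also limited to procyclic cells and one protocol, so use the value from your own patches. Shrinkage in the electron microscopy reference would alter the apparent factor, but it would leave the measured period and this count unchanged.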